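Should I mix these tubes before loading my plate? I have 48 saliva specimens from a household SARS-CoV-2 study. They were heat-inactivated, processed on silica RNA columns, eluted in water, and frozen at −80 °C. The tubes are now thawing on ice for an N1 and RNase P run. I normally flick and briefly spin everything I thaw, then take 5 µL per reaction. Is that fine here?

Yes, flick them, spin them briefly, and load as usual. Mixing becomes a concern when heated, buffered saliva goes straight into RT-PCR. There it can lift particulates into the pipette, raising Ct values and causing false negatives, so you would wait at least five minutes and take only the upper liquid. Even that benefit varies between laboratories, and anyone running a direct assay should check it on spiked salivas tested both mixed and settled.

Your specimens went through silica columns. The saliva debris was left behind during purification, and what you are thawing is RNA in water. There is no saliva sediment to resuspend, and settling has no established benefit for extracted samples. Gentle mixing is useful because freezing and thawing can leave the concentration uneven within a tube.

Let the eluates thaw fully, mix, collect the droplets, and keep them on ice while you transfer your 5 µL. Include your normal extraction blank, no-template control and positive control, and read the plate against your validated cutoff.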